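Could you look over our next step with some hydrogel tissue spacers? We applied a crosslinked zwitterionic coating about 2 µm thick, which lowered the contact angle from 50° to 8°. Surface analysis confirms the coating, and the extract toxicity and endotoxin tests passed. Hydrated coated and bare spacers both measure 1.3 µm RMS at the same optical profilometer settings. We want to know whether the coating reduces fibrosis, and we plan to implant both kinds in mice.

Excellent wetting can conceal a roughened surface, so a contact angle alone cannot qualify an implant coating. Trouble arises when brushes grow unchecked into rough, micrometre layers, which can worsen fibrosis and call for shorter chains. Your coated spacers are exactly as smooth as the bare ones, so that concern does not apply. Read the low angle as increased hydrophilicity and go ahead. Randomize the animals, then score capsule frequency, thickness and collagen per area blind to group. Whether a smooth, thick coating helps is what your experiment will establish.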